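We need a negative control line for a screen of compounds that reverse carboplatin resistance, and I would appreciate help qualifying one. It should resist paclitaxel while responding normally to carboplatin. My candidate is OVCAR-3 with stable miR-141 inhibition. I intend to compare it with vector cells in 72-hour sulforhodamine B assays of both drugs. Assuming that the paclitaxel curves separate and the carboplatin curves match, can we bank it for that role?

Your evidence for a normal carboplatin response would stop at 72 hours, when this line's resistance does not yet show. By 120 hours, miR-141-inhibited OVCAR-3 cells are more than ten times as resistant as controls. Their earlier paclitaxel shift offers no assurance about carboplatin, and you would be banking a resistant line as your negative control.

Look for another candidate, and qualify it as follows.

1. Expose it and its matched control to carboplatin for both 72 and 120 hours, reaching low enough doses to define the later IC50.
2. Fix a plate at drug addition, and check that untreated cultures grow for all five days.
3. Normalize within each line and time, then calculate the candidate-to-control IC50 ratio, with confidence intervals from independent runs.
4. Account for growth with GR = 2^[log(T/T0)/log(U/T0)] − 1, where T, U and T0 are the treated, untreated and initial readings.

Bank a line as the negative control only if its carboplatin curves match the control's at both durations, and take the miR-141 line off that shortlist.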